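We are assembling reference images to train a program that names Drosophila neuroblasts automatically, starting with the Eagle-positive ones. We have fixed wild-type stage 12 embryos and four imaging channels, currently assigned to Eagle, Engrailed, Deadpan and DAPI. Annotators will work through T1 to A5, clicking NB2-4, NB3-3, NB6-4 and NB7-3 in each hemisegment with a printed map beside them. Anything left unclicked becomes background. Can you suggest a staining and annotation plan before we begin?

Replace DAPI with a stain for Msh (Drop), and give your annotators a fifth label. Thoracic hemisegments contain an additional Eagle-positive neuroblast, tentatively named NB3-4, at row three, column three. That is NB3-3's abdominal position, but in the thorax NB3-3 is the next cell laterally. Your present scheme would teach the program to call the extra cell NB3-3 and treat the real one as background. Agreement between annotators would not expose this, because they share the same map.

Use the following procedure.

1. Image Eagle, Msh, Engrailed and Deadpan, using Deadpan to separate neuroblasts from progeny. If you lose a channel, keep Msh.
2. Label the two posterior Engrailed-positive cells, NB6-4 and NB7-3, first. Document whether the abdominal NB6-4 glioblast counts towards totals.
3. Find the other Eagle-positive neuroblasts. There should be three in each thoracic hemisegment and two in each abdominal one.
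4. Give the NB3-3 label to whichever lacks Msh.
5. In the thorax, give the NB3-4 label to its immediately medial, Msh-positive neighbour.
6. Give the NB2-4 label to the Msh-positive cell anterolateral to NB3-3.

Verify the assignments in separately stained embryos, where Ems antibody should mark NB3-3, and Eyeless should be present in NB3-4 but absent from NB3-3.

A complete thorax should yield thirty labels across both sides. Send any thoracic hemisegment with four back to be searched for a faint or merged nucleus, and never delete a fifth without inspecting its markers. In the same embryo's abdomen, no neuroblast medial to NB3-3 should carry both Eagle and Msh.

The fifth cell rests on limited evidence, so establish its detection rate by hand instead of forcing five labels. Store marker states with the names, as NB3-4 means different things on other maps. Finally, restrict the program to stage 12 after delamination. Counts fall in older embryos, and gnathal segments, terminal segments and Hox mutants have different arrays.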